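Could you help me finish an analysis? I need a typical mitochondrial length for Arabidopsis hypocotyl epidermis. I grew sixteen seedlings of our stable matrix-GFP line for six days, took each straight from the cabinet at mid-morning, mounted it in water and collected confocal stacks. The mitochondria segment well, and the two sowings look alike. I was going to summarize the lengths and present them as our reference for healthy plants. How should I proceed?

Your images suit that purpose, so go ahead. I would hesitate if the lengths came from tissue loaded with MitoTracker Red, which can make Arabidopsis mitochondria look longer, and do so consistently across sowings. Your signal comes from GFP in seedlings mounted in water, so there is no staining effect to test or correct.

Here is the plan.

1. Apply one segmentation rule to all the stacks. Inspect the outlines for touching mitochondria that have been merged and for objects smeared by movement.
2. Keep only epidermal cells from the same region of the hypocotyl.
3. Find the median length for each seedling, which gives you sixteen values.
4. Report their mean with a 95% confidence interval, calculated as mean ± 2.13 × SD / √16. Plot the individual values, marked by sowing.
5. State the marker, plant age, cell layer and lighting, since your reference applies to those conditions.

Fluorescent proteins can themselves affect morphology, so confirm any central claim with an outer membrane marker. You can calculate and report the reference from the stacks you already have.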